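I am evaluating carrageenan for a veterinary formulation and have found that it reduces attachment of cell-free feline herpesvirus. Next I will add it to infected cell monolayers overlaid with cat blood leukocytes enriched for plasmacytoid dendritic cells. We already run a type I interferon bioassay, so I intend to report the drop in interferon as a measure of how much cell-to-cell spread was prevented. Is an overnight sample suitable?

Overnight suits interferon, but interferon cannot measure spread, and it might not drop. Any virus embedded in cell-surface matrix may escape competition, while a multivalent polymer could encourage leukocytes to stick. Heparin appears able to strengthen sensing of HTLV-1-infected cells this way while leaving transmission much the same. That idea has only modest support, so check rather than assume it for cats. With and without carrageenan, using each cat as its own control, score leukocyte contacts at 4–5 hours and interferon at 20–24 hours. Measure spread directly by counting newly infected cells in separate wells.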